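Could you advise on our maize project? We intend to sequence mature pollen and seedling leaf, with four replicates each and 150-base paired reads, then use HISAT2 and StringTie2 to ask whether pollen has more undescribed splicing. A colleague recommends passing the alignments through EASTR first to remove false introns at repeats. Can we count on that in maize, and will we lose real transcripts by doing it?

Yes, use it. In maize, expect a few percent fewer unannotated introns, at a cost of up to a few dozen reference transcripts per assembly. That is less than the 5–20% reduction in human cortex, but it matters for your question. HISAT2 reports spurious introns between nearby similar repeats, and their share of spliced alignments is far higher in pollen than in leaf, possibly because of transposon RNA. They can have canonical motifs, appear in every replicate and be annotated, so routine filters miss some.

1. Align all eight libraries in the same way. Don't try to substitute parameter tuning for the screen, as it doesn't bring the same gains.

2. Run EASTR on each alignment before assembly. This is the essential step. It compares 100-base windows around the two splice sites, counts genomic copies of the similar sequence, and removes alignments at suspect junctions. Save the flagged list.

3. Assemble the filtered files with StringTie2. You can also screen your guide annotation, although that has not been shown to improve assembly.

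4. Apply your normal motif, overhang and support checks. A junction with dissimilar flanks passes EASTR whether or not it is real.

5. Revisit any flagged junction you care about by realigning its reads end-to-end without splicing. Drop it if they match a repeat copy with only a few differences. If they align only when spliced and extend into unique sequence on both sides, keep it as a candidate, test genomic DNA for a deletion, and seek support from direct RNA reads.

6. Report the flagged fraction for each tissue, and recount distinct junctions at comparable depth. If pollen still leads, report that remaining excess as your evidence for more novel splicing. If the gap closes, do not claim extra splicing, even if pollen really does express more repeats.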